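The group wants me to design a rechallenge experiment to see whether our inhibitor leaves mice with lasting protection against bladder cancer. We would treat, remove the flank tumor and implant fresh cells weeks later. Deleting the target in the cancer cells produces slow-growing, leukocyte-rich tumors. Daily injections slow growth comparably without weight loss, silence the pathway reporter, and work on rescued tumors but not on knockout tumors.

Lasting protection presumes an adaptive response, and so far I only know that the drug slows growth in a target-dependent way. It circulates through lymphoid tissue and marrow, which the deletion never alters directly. With equally reassuring controls, acriflavine can thin out tumor leukocytes and stay effective without T and B cells, although Ago2 deletion draws leukocytes in and needs those lymphocytes. Support for that is thin and other labs' findings vary, so I have to check ours.

Before booking surgery, I'll review whether our compound harms proliferating cells. Then I'll set up vehicle, drug, wild-type and knockout arms in both intact and Rag2-deficient mice. I'll calculate each intervention's mean volume over its control's and test the interaction with host on log volumes. A ratio that stays low without lymphocytes would undercut our premise.

I'll also quantify CD45+ cells per milligram near day five and later, following any decline into blood, spleen and treated knockout tumors. Unless both dependence and infiltration match, I'll study memory with the knockout and look for another compound.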